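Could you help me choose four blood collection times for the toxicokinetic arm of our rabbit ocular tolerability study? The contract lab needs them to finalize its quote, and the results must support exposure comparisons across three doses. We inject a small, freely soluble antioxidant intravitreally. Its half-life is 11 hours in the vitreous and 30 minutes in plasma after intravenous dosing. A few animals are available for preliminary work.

Use those animals to locate the peak before committing to four times. Direct passage into blood predicts a maximum near 2 hours, but an equally slow stage after the vitreous would move it to about 17. Four early bleeds would then miss most of the exposure. Four late ones are risky too, because some drugs peak far earlier than one vitreal half-life. Published timing is mixed, so verify yours.

1. Simulate dA/dt = −k1·A, dB/dt = k1·A − k2·B and dC/dt = k2·B − k5·C for vitreal, transit and central amounts, with the whole dose starting in A. Use k1 = 0.063 and k5 = 1.39 per hour, sweeping k2 from 0.021 to 0.19. Also run a version that bypasses B.

2. Sample at 0.5, 1, 2, 4, 8, 12, 17, 24, 33, 48 and 66 hours.

3. Fit C/V to the concentrations by adjusting k2, leaving k1, k5 and the intravenous volume V unchanged. Retain transit if it describes the time course better. Total AUC cannot discriminate.

4. From the chosen curve, give the lab one rising point, two around the peak and one in the tail.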